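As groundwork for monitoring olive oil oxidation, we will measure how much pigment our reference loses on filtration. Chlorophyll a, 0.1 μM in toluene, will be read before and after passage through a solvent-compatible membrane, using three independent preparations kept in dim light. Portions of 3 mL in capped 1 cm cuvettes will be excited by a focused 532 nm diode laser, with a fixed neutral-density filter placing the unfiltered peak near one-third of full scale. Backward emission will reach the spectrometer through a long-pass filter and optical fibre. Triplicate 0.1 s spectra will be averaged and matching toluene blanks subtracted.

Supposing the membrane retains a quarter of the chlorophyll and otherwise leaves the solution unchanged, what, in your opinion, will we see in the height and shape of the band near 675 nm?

Chlorophyll a's emission overlaps its red absorption band, so reabsorption could flatten the response to concentration and shift the peak to longer wavelengths. That requires appreciable absorbance, however. With an extinction coefficient of roughly 80,000 M⁻¹ cm⁻¹, a 0.1 μM solution has an absorbance of only about 0.008 across 1 cm. Even at the red absorption maximum, that removes under 2% of the light, and the difference between filtered and unfiltered samples is below about 0.5%. The molecules are also much too far apart to quench one another, and a peak at one-third of full scale leaves the detector ample headroom.

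The blank-subtracted signal will therefore be proportional to concentration. After filtration, the band should stand at about 75% of its original height, falling from roughly one-third to one-quarter of full scale. Its position near 675 nm, its width and the relative size of its long-wavelength shoulder will be unchanged, so the normalised spectra should overlay within noise. The fractional drop gives your filtration loss directly.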